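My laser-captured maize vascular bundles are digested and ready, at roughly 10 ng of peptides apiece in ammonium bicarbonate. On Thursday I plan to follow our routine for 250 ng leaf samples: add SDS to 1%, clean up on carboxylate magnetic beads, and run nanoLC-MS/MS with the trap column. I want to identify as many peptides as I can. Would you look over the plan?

You are carrying an SDS recipe from 250 ng down to 10 ng. The larger amount tolerates even 5%, but at yours, 1% sacrifices around three quarters of identifications.

Replace it with polyethylene glycol, which can more than make up for clean-up losses on your trap system. Before adding beads, combine 14.25 µL digest with 0.75 µL of a 2% equal-parts blend of PEG 200, 400, 600, 3000, 4000 and 8000. That gives 0.1%. Its edge over 0.01% is unproven, so try both on diluted leaf digest before Thursday.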